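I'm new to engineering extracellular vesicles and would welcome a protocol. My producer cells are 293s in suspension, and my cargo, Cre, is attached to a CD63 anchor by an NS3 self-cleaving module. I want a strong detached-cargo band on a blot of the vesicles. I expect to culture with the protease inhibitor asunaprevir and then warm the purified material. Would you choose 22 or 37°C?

Choose neither, and leave out the asunaprevir. Vesicles produced with that inhibitor hold almost all their Cre as uncut fusion, and up to 72 hours at either temperature releases no appreciable extra. Those produced without it give cleaved Cre plus some fusion, and warming doesn't improve them either. If you change cargo or cell line, check again by blotting equal amounts made with and without drug, before and after warming. For your present system, harvest drug-free cultures at 48 hours, isolate at 4°C, and use the vesicles fresh or store them at −80°C.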